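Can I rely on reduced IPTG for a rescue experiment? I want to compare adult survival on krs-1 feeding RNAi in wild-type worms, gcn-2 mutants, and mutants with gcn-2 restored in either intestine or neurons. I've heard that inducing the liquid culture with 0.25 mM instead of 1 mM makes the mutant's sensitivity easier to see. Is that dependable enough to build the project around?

For separating mutant from wild type, yes. On krs-1, 0.25 mM works, even though wild type loses upwards of 40% of its lifespan. With rrt-1 RNAi, 1 mM kills both genotypes about equally early, leaving no visible defect to rescue. That might also happen with krs-1, and your transgenic lines could respond differently from their parent. Include a 1 mM arm in your first run to find out, with equally induced empty-vector controls for every strain at each dose. Build the main rescue comparison on cultures induced at 0.25 mM.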